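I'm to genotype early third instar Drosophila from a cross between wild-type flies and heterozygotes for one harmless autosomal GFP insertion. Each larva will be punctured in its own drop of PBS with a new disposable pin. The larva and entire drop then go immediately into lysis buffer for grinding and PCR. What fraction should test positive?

Carryover is the usual worry with PCR, but no pins or drops are shared at the puncture step.

I am, though, opening a pressurized body, which can force its contents outside. Larvae of this age regularly lose gut and fat body through wounds made in PBS, which is why they're punctured under mineral oil and held on ice when they must recover intact.

That may well happen in my drops. To affect the result, however, it would have to cost me an animal or some of its DNA. These larvae needn't survive, and anything expelled goes into the same tube with the same genotype. I'll use PBS as written, and expect about half to carry the insertion.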